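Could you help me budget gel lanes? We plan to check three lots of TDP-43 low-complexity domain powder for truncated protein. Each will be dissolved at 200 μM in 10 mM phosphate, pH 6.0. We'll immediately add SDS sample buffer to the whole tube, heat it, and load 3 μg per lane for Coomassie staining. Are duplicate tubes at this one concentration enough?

A single concentrated sample of a sticky molecule always makes me pause, because clustering can conceal what is there. In nuclear magnetic resonance, clumping can erase the signals of a protein's folded core and make it seem unfolded. Your domain may well form tiny, stalled droplets at 200 μM, and if you were judging turbidity or fusion you would need lower concentrations too.

To mislead you, though, the droplets must influence the readout. You are denaturing the entire fresh sample, discarding neither pellet nor supernatant. Heating in SDS disperses the droplets, and a chain has the same length whether or not it was in one. Duplicates are fine, so run six sample lanes and a ladder on one gel.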